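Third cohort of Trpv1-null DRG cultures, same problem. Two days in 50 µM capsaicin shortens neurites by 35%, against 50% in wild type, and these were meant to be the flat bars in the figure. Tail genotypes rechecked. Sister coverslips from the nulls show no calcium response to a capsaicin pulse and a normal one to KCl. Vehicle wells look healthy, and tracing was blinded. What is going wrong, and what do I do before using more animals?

Probably nothing is wrong with the mice or cultures: 50 µM capsaicin for two days is shortening neurites largely without TRPV1. Three cohorts, confirmed genotypes and absent calcium responses make that hard to escape. About 1 µM is near maximal for TRPV1 in DRG neurons, while tens of micromolar can affect mitochondria, membranes and other channels. The gap between 35% and 50% may be the TRPV1 component, but that needs testing.

Start with the data you have. Test the genotype by treatment interaction, using the animal as the replicate and accounting for cohort. Count surviving neurons too, because capsaicin can kill TRPV1-positive cells, leaving you tracing resistant survivors in wild type. Only a subset of neurons expresses TRPV1, so split the measurements by soma size, or stain spare fixed coverslips for peripherin and NF200. Shortening in large neurons of both genotypes would support general toxicity, while extra loss in small wild-type neurons would point to TRPV1.

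Then check the stock calculation and make fresh capsaicin. For the next preparation, split each animal's cells across vehicle, 0.1, 0.3, 1, 3, 10 and 50 µM with solvent matched. Small wells should let you pilot this with one animal per genotype. You want a dose that affects wild type and leaves the nulls flat. If cells allow, include a 30 minute pulse of 1 µM followed by washout, and a wild-type arm with a selective antagonist such as AMG9810 at about 1 µM, plus antagonist alone.

If no window appears, try resiniferatoxin at low nanomolar concentrations. Size the confirmatory cohort from the variation in your existing three, and keep the 50 µM result in the paper as a largely TRPV1-independent effect.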